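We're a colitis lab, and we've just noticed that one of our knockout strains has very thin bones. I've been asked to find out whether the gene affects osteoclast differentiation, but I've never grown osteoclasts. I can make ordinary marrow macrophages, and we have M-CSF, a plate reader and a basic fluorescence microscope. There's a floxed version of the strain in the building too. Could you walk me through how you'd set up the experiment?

Osteoclasts are essentially your marrow macrophages given RANKL, so you mainly need recombinant mouse RANKL and a TRAP staining kit. Do a wild-type practice run, since serum lots vary, then compare four to six sex-matched littermate pairs aged 8 to 12 weeks. Request the floxed mice now too.

Culture marrow overnight in alpha-MEM with 10% serum, then expand the non-adherent cells for three days with 30 ng/ml M-CSF. Seed 5,000 to 10,000 per well in 96-well tissue culture plates, in triplicate. Keep the M-CSF and add 0, 10, 30 or 100 ng/ml RANKL, feeding every two days. Look daily from day three and fix all wells when controls show giant cells, usually on days four to six, because they die soon afterwards.

Stain for TRAP and with DAPI, then count TRAP-positive cells with at least three nuclei, blinded, treating each mouse as one replicate. Use the plate reader for TRAP activity and viability in parallel wells, so that growth differences don't mislead you.

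Gut inflammation itself thins bone and can prime precursors. Even without colitis, a difference in knockout cultures could be entirely carried over from the animal. So also delete the gene in floxed macrophages with TAT-Cre or viral Cre, alongside mock-treated cells and Cre-treated wild-type cells, confirming loss before adding RANKL. Claim a role within the precursors only if this reproduces the difference. If differentiation is normal, look next at resorption on bone slices and serum CTX-I and P1NP, which help separate increased breakdown from reduced formation.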